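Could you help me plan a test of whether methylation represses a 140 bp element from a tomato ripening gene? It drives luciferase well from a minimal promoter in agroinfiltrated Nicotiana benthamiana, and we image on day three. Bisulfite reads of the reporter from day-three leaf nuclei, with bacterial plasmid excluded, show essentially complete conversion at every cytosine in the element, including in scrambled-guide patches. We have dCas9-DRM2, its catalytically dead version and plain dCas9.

Your methyltransferase is the right tool. It can give a false negative when the leaf has already methylated an incoming reporter, and in that case targeted demethylation with TET1 is needed to expose the response. Your cytosines convert fully, however, so the element is unmethylated when you image it. DRM2 has room to act, and you can proceed as usual.

1. Design a guide to the middle of the element and one near each end, plus a scrambled guide. Use them individually, since editing may reach only nearby cytosines.

2. Combine each guide with active DRM2, dead DRM2 and plain dCas9. The last two show whether simply occupying the element changes its output.

3. Include a reporter with only the minimal promoter and another with an element known to be independent of methylation. Neither should respond.

4. Infiltrate the patches you intend to compare into the same leaf at equal bacterial densities. Rotate their positions across several plants, and image on day three.

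5. For each guide and plant, calculate R = (targeting/scrambled with active DRM2) ÷ (targeting/scrambled with dead DRM2). Test log R against zero across plants.

6. Read R below one as repression by methylation and R above one as support of activity. If dead DRM2 or plain dCas9 shifts the signal about as much as the active enzyme does, suspect a binding artifact.

7. Repeat your bisulfite assay on active-enzyme patches with targeting and scrambled guides to confirm that methylation was added.

If methylation rises and light falls only with the active enzyme, you have evidence of repression. If methylation rises and light holds steady, the edited sites have no detectable effect in this reporter. If methylation never rises, the result is inconclusive, and you should check the guides and enzyme expression.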